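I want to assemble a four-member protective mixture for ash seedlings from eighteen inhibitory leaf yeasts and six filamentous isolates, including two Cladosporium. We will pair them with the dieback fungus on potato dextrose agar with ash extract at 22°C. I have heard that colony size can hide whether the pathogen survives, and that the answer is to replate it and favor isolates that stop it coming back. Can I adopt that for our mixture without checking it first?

Yes to replating, which is cheap and reveals differences that colony size misses. Yeasts that all inhibit by about a third can differ completely in whether the pathogen recovers. Favoring killers, though, is a reasonable bet that needs a seedling test before it dictates your mixture.

Set up triplicate pairings against two or more pathogen strains, because a yeast that ends recovery in one leaves another mostly viable. Include the pathogen alone and with a non-antagonistic isolate, whose roughly 15–30% reduction is the mark to beat. Your filamentous isolates also need a pathogen-against-itself control, where growth falls by almost half.

While controls are still short of the edge, take diameters in the yeast pairings. In the others, average three radii, one pointing at the neighbor and one 45° to each side. Compute 100 × (C − T)/C from the solitary size C and paired size T.

Next, put a same-sized plug of pathogen from each plate on fresh agar, and two weeks later score its growth as a percentage of the untreated control. If your Cladosporium isolates are fast growers that inhibit almost completely, expect little or none. Write down whether the antagonist emerges too. Cells or inhibitors traveling with a plug might make living mycelium look dead, so verify zeros with washed, antagonist-free mycelium or a viability stain of hyphae you can identify as the pathogen's.

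Should confirmed kills line up with inhibition, or every plug recover normally, choose on inhibition above baseline. If they diverge, establish identity and safety, as some apparent killers fall in groups containing plant pathogens, and compare killers with reversible inhibitors on seedlings. The rule I would try first is to prefer isolates that abolish one strain's regrowth and inhibit the rest. Until the seedlings answer, keep both types in the running.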